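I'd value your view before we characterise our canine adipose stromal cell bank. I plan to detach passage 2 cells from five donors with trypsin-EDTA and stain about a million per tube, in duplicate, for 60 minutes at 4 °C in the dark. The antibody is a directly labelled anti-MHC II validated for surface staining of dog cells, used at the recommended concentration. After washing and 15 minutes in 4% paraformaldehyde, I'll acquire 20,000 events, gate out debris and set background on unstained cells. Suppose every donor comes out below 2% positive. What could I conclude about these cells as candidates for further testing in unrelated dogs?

A negative result depends on the stain being able to work, so I would first ask whether the antibody binds under your conditions. It is validated on dog cells, and you are using the recommended concentration, ample time in the cold and fixation only after staining. Outright failure is therefore unlikely. A tube of dog blood mononuclear cells would confirm that the vial works.

Such antibodies are usually validated on leukocytes, which need no detachment and have little autofluorescence, whereas your cells are trypsinised and brighter. Trypsin would have to remove nearly all the epitope to hide a clearly positive population, and MHC II generally survives a brief harvest. Autofluorescence could obscure very dim expression, but hardly a substantial one. Nonspecific binding, which your unstained control misses, would push the percentage up and so cannot explain a low result.

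You could conclude that cells from all five donors have little or no surface MHC II at passage 2 in resting culture, as expected for adipose stromal cells. That supports taking them forward for testing in unrelated dogs. It does not establish immune tolerance, since they should still carry MHC I and inflammation can induce MHC II. Interferon-gamma stimulation and co-culture with unrelated dogs' lymphocytes are sensible next steps.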